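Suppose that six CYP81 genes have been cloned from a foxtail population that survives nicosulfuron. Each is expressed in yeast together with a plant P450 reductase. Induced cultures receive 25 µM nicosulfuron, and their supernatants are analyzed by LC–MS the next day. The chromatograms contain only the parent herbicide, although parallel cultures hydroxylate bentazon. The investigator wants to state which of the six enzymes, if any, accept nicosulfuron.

These cultures cannot settle the question. Intact yeast can yield no detectable nicosulfuron product even when its microsomes are active, probably because uptake is poor, though that explanation is unproven. Bentazon turnover validates the assay only for bentazon.

Prepare microsomes and combine 250 µg protein with 200 µM nicosulfuron in 100 µL of 50 mM Tris-HCl, pH 7.5. Add NADPH to 1 mM and incubate at 28 °C for 20 minutes, or up to 120 for weak activity. Stop with an equal volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and analyze promptly. Run maize CYP81A9 on nicosulfuron, empty-vector microsomes, and reactions lacking NADPH alongside. Accept the positive ion at m/z 427 when it exceeds background, requires NADPH, and has the right accurate mass and fragments.

Microsomes have their own blind spots, since pinoxaden and clodinafop oxidation may appear only in cells. Each format therefore needs a positive control on the substrate in question. Where microsomes lack that validation, follow a negative with 24-hour feeding beside empty-vector yeast, even if expression is confirmed.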